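Someone mapping a protein naturally assumes that if deleting a region abolishes an activity, the activity lay there. Yet a large deletion can disable an intact segment next door, possibly by distorting it. The missing region and its binding partner then receive credit that belongs elsewhere.

Legionella researchers face a similar trap. Bacteria lacking the export adaptor IcmS also destroy DotL, a core part of the export machine, as growth stops. Even proteins that need no adaptor then leave the cell poorly. In both cases, the alteration damages more than its target, whose importance is overstated.

**Worked case**

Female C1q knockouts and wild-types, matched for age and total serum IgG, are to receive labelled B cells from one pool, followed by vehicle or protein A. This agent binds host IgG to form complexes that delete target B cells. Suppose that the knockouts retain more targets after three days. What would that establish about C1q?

Again a single deletion carries the argument, and anything else it disturbs will be charged to it. C1q corresponds to the deleted region or adaptor, and the antibody pool to the neighbouring segment or DotL. If life without C1q changes that pool, poorer complexes could masquerade as a missing effector. The result would show only a strain difference. Equal IgG totals do not help, because subclasses differ greatly in supporting depletion.

Unlike a distorted protein segment, antibody can be supplied by injection. Give both genotypes, vehicle controls included, 1 mg of the same polyclonal human IgG intraperitoneally a day before transfer. Challenge four hours after transfer and harvest at 72 hours. Closure of the gap means that C1q is unnecessary under these conditions. Argue for a direct role only if the gap outlasts supplementation.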